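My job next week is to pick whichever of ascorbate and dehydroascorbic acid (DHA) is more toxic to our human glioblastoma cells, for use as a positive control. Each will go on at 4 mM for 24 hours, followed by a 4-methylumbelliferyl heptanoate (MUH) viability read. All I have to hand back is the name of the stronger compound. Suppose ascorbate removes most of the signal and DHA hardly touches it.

Only a ranking is wanted. I'd worry if I had to say DHA does nothing, because at this dose MUH misses a moderate drop in attached glioblastoma cell protein that sulforhodamine B picks up. For that question I would stain the same wells afterward.

But ascorbate is far more toxic by either assay, so the stain wouldn't change my choice, and I'm making no claim that DHA is inactive. I'll run MUH as planned, normalize to untreated wells and, on those readings, pick ascorbate.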